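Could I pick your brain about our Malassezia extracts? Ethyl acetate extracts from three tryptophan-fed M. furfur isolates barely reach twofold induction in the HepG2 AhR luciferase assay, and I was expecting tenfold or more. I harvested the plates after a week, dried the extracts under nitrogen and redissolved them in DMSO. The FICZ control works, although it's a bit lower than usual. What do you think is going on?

My best bet is that the extracts contain too little active indole, because a week is early for harvesting. Try 14 days at 30 to 32 °C, with about 15 mM tryptophan as the sole nitrogen source and a washed inoculum, since other nitrogen sources suppress production. Extract the agar as well as the cells. Pale plates would support this explanation. If you used plain Tween 80 agar, also try peptone-free modified Dixon with tryptophan. Carbon and sulfur supply matter too, and some capable strains stay pale on Tween 80 agar at 0.5 mg/ml tryptophan or less, although it can yield active extracts at higher doses.

Next, consider loss of activity, which could also explain your weaker FICZ. Several of these indoles are light sensitive, so use amber vials, stop drying as soon as the solvent has gone, and freeze single-use aliquots. They are also cleared by the CYP1A1 they induce, so a 24 hour reading can miss the peak.

Finally, the assay may be masking the response. Concentrated extracts and carried-over Tween can harm cells, while light-exposed medium raises the baseline. Use fresh medium and keep DMSO at 0.1 to 0.5%.

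Before regrowing anything, run tenfold extract dilutions at 4 to 6 hours and 24 hours, alongside old and fresh FICZ, extract spiked with FICZ, and a viability check. Stronger induction on dilution or a suppressed spike indicates toxicity or inhibition. If fresh FICZ is also weak, check the raw vehicle counts and thaw new cells.

If only the extracts remain weak, compare 7, 14 and 21 day harvests, including uninoculated agar and a known producer such as CBS 1878.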